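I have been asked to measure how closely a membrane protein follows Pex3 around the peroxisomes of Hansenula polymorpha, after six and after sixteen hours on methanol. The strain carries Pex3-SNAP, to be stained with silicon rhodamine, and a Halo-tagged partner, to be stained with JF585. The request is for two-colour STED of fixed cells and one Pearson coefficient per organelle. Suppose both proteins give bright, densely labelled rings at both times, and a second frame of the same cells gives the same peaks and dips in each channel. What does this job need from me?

My first question is whether each channel has enough signal to show how intensity varies along a membrane, since that takes more than showing where a protein is. Atg30 in this yeast is the case I keep in mind. Even with HaloTag, its STED signal is faint and sparse. Independent noise draws a correlation towards zero, so with such a partner a change in amount could pass for a change in colocalisation. There I would start with Pex3-Halo in STED and a GFP fusion of the partner in confocal mode.

My two proteins, however, label brightly and densely at both time points, including whichever has less protein. Their profiles also repeat between frames, so the peaks I would be correlating are not just noise. Moving the partner to confocal would cost me resolution to solve a problem I don't have.

I will fit a circle to each ring, sample both channels along it, smooth with a moving average and report r per organelle with partner intensity. I am booking the two-colour STED session as requested.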